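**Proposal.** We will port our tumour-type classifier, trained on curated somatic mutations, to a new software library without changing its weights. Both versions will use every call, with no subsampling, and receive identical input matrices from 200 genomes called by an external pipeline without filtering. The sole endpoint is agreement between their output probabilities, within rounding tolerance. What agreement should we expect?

**Review.** Run-to-run randomness would ordinarily concern me, but neither version subsamples.

The plan does expose a model to errors absent from its training data. Recurrent errors can be especially damaging, probably because they shift many predictions alike. In unfiltered genomes, one context-specific false substitution can cause most of the accuracy loss, and it should be sought first whenever that loss needs explaining.

It could mislead this project only if the endpoint depended on correct diagnoses, or if the versions saw different calls. Neither applies. An artefact may well be present and cause many wrong tumour assignments, but a faithful port will make the same wrong assignments. Expect agreement within rounding tolerance, and treat larger discrepancies as implementation differences. Run the comparison on the unfiltered matrices as proposed, with no artefact search or extra filtering.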